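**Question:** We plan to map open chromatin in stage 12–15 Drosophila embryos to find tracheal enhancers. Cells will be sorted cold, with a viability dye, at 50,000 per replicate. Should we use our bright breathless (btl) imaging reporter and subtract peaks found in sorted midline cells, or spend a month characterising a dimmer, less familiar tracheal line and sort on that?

**Best answer:** Most people would worry about background DNA from dead cells, but your viability dye lets you exclude them.

My concern is that a single label decides whose signal this is. A label earns its reputation in one use, and may have other owners that never mattered there. Chromatin researchers meet this with MPP8, a protein used to locate the silencing complex HUSH. It also binds without HUSH, so its signal can climb where the complex is being lost.

At the microscope you pick out trachea by shape, but a sorter takes anything bright enough. With btl, that includes amnioserosa, lateral ectoderm and endoderm. Peaks peculiar to those tissues would survive midline subtraction, and you would clone them as tracheal enhancers.

So spend the month, because btl is a poor sole sorting label and a midline control can't repair it. The new line needs to prove itself too. Image whole embryos at high gain across stages 12–15 and list everything that glows. Then sort at several stringencies and compare with whole embryos by qPCR, using markers for trachea, each other labelled tissue and an unlabelled one. If off-target markers are enriched as strongly as tracheal ones, try two labels that overlap only in trachea, and repeat the pilot.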